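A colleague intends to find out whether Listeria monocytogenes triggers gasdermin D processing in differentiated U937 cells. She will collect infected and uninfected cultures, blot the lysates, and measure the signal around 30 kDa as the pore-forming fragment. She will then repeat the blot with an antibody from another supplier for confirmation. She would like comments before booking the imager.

The plan needs a reference lane. In mycobacteria-infected THP-1 cells, two antibodies both detect a 30–32 kDa doublet, yet only its upper band matches the pore-forming fragment. Size and antibody agreement thus cannot establish identity. Her system may differ in band number or order, so she should start by checking against differentiated THP-1 cells treated with 100 ng/mL LPS for 4 hours, then 20 µM nigericin for 30 minutes, on the same gel. She should quantify only the co-migrating band as that fragment, list any other as unassigned, and say whether including it changes her answer.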